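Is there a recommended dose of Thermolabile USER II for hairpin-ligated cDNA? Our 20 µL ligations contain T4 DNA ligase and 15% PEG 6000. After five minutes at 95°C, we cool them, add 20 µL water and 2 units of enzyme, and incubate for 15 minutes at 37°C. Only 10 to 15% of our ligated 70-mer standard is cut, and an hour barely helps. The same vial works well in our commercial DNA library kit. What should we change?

I'd change the order before the dose: purify the ligation, then digest. Bring it to 50 µL with water, use a column that retains your standard, such as RNA Clean & Concentrator, and elute in 16 µL. Add 2 µL of 10× rCutSmart and 2 units of enzyme for 15 minutes at 37°C, then purify again before PCR to remove cut adapter fragments. One unit nominally cuts 10 pmol of duplex substrate in 15 minutes, and free adapter counts towards that.

There are three causes worth considering:

- The heated ligation mixture is much the likeliest. USER II can cut ligated hairpins poorly in it even after twofold dilution, and success in a kit's different reaction doesn't carry over. What inhibits it is unclear, but cleanup should fix this, usually for a small loss of material.
- Excess hairpin may be competing for enzyme, although an hour should then have helped more. If you use well over 20 pmol, reduce it or add enzyme proportionally.
- The uracil may be unpaired. USER II cuts best in duplex DNA, so reanneal slowly, try standard USER, or move the uracil into the stem.

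Split one ligation into your current method, unheated and diluted, purified, and purified with triple enzyme, then compare the intact ligated band with an equally loaded no-enzyme control on a denaturing gel. Keep the cleanup unless the unheated sample cuts just as well, since dropping the heating alone may not be enough. If all fail, check the adapter design.

Make sure tubes have really cooled before adding this enzyme, because residual heat inactivates it.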